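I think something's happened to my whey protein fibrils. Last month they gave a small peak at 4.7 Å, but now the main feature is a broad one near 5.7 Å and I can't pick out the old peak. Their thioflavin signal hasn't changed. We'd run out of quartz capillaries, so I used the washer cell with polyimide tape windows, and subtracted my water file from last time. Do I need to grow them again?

No, your fibrils are probably fine, as the unchanged thioflavin signal suggests. The broad 5.7 Å feature most likely comes from the polyimide tape and its adhesive. Your old capillary water file can't remove that scattering, which can easily bury a small 4.7 Å peak.

Run the same cell filled with your buffer, using tape from the same roll and identical settings. Seeing the feature there confirms the cause. Subtract that blank after normalizing for transmission and exposure, then look near q = 1.34 Å⁻¹.

If the peak is still hard to see, concentrate the fibrils and switch to thin mica windows, or borrow a quartz capillary. A dried, free-standing film avoids windows altogether.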